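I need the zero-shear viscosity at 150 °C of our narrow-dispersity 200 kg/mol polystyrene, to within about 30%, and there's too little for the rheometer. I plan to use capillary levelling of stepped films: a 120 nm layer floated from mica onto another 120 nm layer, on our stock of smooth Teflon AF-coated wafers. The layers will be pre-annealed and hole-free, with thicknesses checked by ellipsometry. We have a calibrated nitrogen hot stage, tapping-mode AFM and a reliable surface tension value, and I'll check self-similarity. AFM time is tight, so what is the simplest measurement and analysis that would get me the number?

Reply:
Levelling measures a film's mobility, so the question is whether yours converts cleanly into bulk viscosity. Confinement should not interfere, since the radius of gyration is about 12 nm, a tenth of your thinner side, and any mobile surface layer matters little this far above the glass transition. Viscoelasticity is also manageable. The terminal relaxation time should be seconds to a minute or so, and anneals lasting hours make both that and the warm-up negligible.

The substrate is harder to dismiss. The usual analysis assumes no slip, but entangled polystyrene can slide on smooth Teflon AF, with slip lengths plausibly reaching hundreds of nanometres or more at your molecular weight. Slip multiplies the mobility by roughly 1 + 3b/h, where b is the slip length and h the thickness. At your mean thickness of 180 nm, just 25 nm of slip would make the apparent viscosity about 30% too low, and a few hundred would make it several times too low.

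Your self-similarity check would not reliably expose this. Slip-assisted levelling can still broaden as time to the one-quarter power, with a very similar shape, so you could get an excellent collapse and the wrong number. Separating slip from viscosity would take several film thicknesses and more AFM time than you have.

I would therefore float the same two layers onto clean silicon with its native oxide, where adsorbed chains suppress slip and films this thick should stay intact during the measurement. Anneal at 150 °C, quench and scan across a straight stretch of the step after about two hours, then again after eight hours in total, capturing both flat terraces. Check that the two profiles collapse, and fit the numerical no-slip thin-film solution using your measured thicknesses. The horizontal stretch gives surface tension divided by viscosity. Viscosity depends on the fourth power of that width, so verify the scanner's lateral calibration. On silicon, I am fairly confident you will land within 30%.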